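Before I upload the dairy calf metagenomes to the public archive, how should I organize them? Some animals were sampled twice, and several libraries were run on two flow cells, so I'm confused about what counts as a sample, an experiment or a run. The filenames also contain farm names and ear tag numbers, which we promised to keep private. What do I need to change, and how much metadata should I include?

Put everything under one BioProject, with one sample per collection, one experiment per library and one run per flow cell for that library.

- A sample (BioSample) is the material taken from one calf on one occasion. A calf sampled twice gets two, linked by the same coded host_subject_id.
- An experiment is one library sequenced on one instrument model. A second preparation or a different model needs another experiment.
- A run holds the read files, with R1 and R2 together if paired. A library on two flow cells normally has two runs under one experiment.

NCBI's submission portal generally makes one experiment and run per row, so there you can list both flow cells' files on that library's row, or ask SRA staff to keep the runs separate.

For privacy, assign arbitrary farm and calf codes and rename copies of the files, for example F03_C017_T2_FC1_R1.fastq.gz. Script this from a lookup table stored securely outside the upload folder. Then search the metadata, library names and decompressed read headers for farm names and tag numbers, because nanopore and BAM headers can retain original sample names. Remove bovine and human reads too, since cattle genotypes can identify registered animals. Generate checksums last.

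Use the MIMS host-associated checklist, and include enough for someone to repeat your analysis:

- Describe each sample by host (Bos taurus), material, collection date, country, farm code, calf code and time point.
- Add age in days, sex, breed, diet, weaning status, health and antimicrobial treatment, where your agreement allows.
- Record storage, extraction kit, library kit, instrument, batch and read filtering.

Coordinates would reveal the farms, so enter "missing: data agreement established pre-2023" only if that applies, and otherwise the archive's restricted access term. Submit blanks and mock communities as their own samples.

Set a future release date and have a colleague check the records first, because public files are mirrored and can't reliably be recalled.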